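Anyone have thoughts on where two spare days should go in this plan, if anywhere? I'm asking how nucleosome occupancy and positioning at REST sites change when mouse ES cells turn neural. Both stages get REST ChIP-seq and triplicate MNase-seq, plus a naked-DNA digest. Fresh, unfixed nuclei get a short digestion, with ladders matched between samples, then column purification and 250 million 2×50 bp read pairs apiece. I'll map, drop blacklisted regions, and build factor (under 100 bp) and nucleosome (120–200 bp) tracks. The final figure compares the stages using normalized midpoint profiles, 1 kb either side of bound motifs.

Your depth and replication should be ample for averaged profiles, the naked-DNA digest addresses sequence preference, and ChIP-seq tells you which motifs are bound at each stage. The column may lose some very short fragments, and REST may dissociate from unfixed chromatin, but those losses would mainly weaken the factor track, and you have independent evidence of binding.

What bothers me more is that the ladders could match and the triplicates agree while the nucleosome track measures something other than nucleosome occupancy. You are identifying particles by length alone. REST recruits large corepressor assemblies, and after a short digestion, a bound complex with incompletely trimmed flanks could leave a fragment of 120–200 bp, though results on this differ between labs. That would appear as a nucleosome over the motif. As REST falls during neural differentiation, the signal would disappear or be replaced by a real nucleosome, and you could report a loss, or no change, where occupancy actually rose. Naked DNA cannot reveal this, and REST ChIP cannot say whether histones are there too.

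Light digestion also preferentially releases nucleosomes from accessible chromatin. Matching ladders equalizes digestion across the bulk genome, but local accessibility at REST sites is one of the things likely to change. Flanking peaks could therefore change height without any change in occupancy. Their positions are safer than their heights, and more sequencing would resolve neither ambiguity.

I would spend the two days on one small experiment before making libraries. Split nuclei from each stage between your short digest and a deeper one, and immunoprecipitate H3 from both. Compare mononucleosome-sized input and H3-bound DNA by qPCR at several REST motifs and their flanks, relative to a stable nucleosome elsewhere.

If the stage differences hold in the H3 material and at both digestion levels, proceed as planned. If the motif signal is poorly recovered with H3, build the nucleosome profiles from H3-immunoprecipitated libraries. If the differences depend on digestion, sequence both levels and reserve the word occupancy for changes they share.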